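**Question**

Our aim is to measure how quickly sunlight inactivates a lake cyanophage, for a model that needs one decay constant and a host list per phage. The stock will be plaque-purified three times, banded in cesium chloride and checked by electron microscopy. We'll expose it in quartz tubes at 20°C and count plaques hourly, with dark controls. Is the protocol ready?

**Best answer**

The exposure sounds fine, but your model needs a single entity, and your inspections only show that the particles resemble each other. Things that coincide on a test pass it as one, usually under the expected name. In extracts of Trichoderma fungi, for instance, another compound can run to the same place as auxin on a chromatography plate, and be betrayed by its staining colour.

Your gradient and microscope offer the equivalent of position without colour. If two phages were present, your constant could blend two sensitivities, and the host list could be too long for either.

Such pairs exist. Phages with distinct genomes and indistinguishable particles can persist through three plaque purifications and banding, and a single plaque can yield both again. This is sparsely documented, and why it happens is unknown.

Before exposing anything, extract DNA from nuclease-treated particles of this stock, sequence deeply and assemble all clean reads de novo. If one genome explains essentially all viral reads, proceed. If there are more, screen several new plaques by genome-specific PCR, then propagate and resequence any with just one marker. If the markers never part, report the decay and hosts as properties of the mixed stock.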